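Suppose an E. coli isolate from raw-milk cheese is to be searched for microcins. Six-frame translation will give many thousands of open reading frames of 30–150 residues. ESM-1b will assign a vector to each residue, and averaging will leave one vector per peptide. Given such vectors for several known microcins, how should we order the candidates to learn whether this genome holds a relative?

The usual score is cosine distance, 1 − cos θ, but it can exclude a true microcin from the top five whichever other microcin is the query.

To see what it measures, write a peptide's vector as x = (1/L)Σhⱼ, the mean of its L residue vectors. This mean has both direction and length. For a query q at angle θ to x, expanding the squared difference gives

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Euclidean distance thus responds to length as well as angle. Whether lost length explains cosine's misses is unproven. Setting both lengths to one leaves 2(1 − cos θ), so normalizing restores the cosine ranking exactly.

Therefore keep the raw means, and sort upward by ‖q − x‖ or by Manhattan distance, Σ|qᵢ − xᵢ|. Each succeeds approximately nine times out of ten.

Performance is not consistent across labs, so try all three on known microcins in a whole genome, without self-matches. If none places them in the top five, revisit extraction and embedding. Otherwise, search the cheese isolate with one that reliably does.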